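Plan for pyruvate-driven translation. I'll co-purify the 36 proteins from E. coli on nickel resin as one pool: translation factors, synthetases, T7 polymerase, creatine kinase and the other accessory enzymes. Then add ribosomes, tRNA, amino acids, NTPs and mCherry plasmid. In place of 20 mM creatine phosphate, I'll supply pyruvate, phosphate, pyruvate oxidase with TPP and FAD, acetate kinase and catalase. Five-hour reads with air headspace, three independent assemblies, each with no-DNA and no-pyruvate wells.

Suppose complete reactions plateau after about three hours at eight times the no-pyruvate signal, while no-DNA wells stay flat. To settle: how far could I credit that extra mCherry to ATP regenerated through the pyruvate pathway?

The energy budget is a useful place to start. Each mCherry costs roughly 1,000 ATP equivalents, so each micromolar of product needs about 1 mM, before transcription and wasteful hydrolysis. A few millimolar of starting NTPs can therefore support only a small burst, which your no-pyruvate wells capture. Pyruvate yields at most one ATP per molecule, so tens of millimolar could plausibly support eightfold more protein.

Could something else in the nickel pool be using it? Creatine kinase has no fuel without creatine phosphate, and the nucleotide kinases only redistribute existing phosphate bonds. Host contaminants will be present, but the pyruvate dehydrogenase route needs CoA, NAD and phosphotransacetylase, and pyruvate kinase needs PEP. A rival route would have to deliver millimolar ATP per hour using trace enzymes and cofactors, which is unlikely beside the complete pathway you are adding.

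Oxygen is the tighter constraint. Only about 0.2 mM dissolves, and with catalase you consume half an O2 per ATP. Diffusion into liquid 1 to 2 mm deep supplies roughly 1 to 4 mM per hour, enough for useful regeneration, though it may limit the rate. Low oxygen would also delay mCherry maturation, understating the gain.

You could reasonably credit most or all of the extra mCherry to ATP regenerated through the pyruvate pathway. An oxidase dropout would formally tie it to the added enzyme, and I'd expect it to fall near baseline. Eightfold fluorescence doesn't mean eightfold ATP turnover, and the three-hour plateau won't tell you whether fuel, acidification or the translation machinery ended the run.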